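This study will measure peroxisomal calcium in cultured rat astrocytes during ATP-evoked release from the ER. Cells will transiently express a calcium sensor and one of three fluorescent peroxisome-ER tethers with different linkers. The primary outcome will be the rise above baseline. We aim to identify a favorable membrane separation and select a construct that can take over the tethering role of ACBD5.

Ranking responses alone could mislead. In human HeLa cells, linkers can alter targeting and peroxisome position, on qualitative evidence, and enhancement need not predict rescue. We will check both risks in astrocytes.

We will image each variant against a peroxisome marker, with sensor present, at similar total tether brightness. Where localization differs, we will try matching cells on peroxisomal signal and position, redesigning if overlap is poor.

Selection will rest on rescue, comparing variants and a non-bridging control under control and ACBD5 siRNA and testing the interaction across independent transfections. We will credit separation only if electron microscopy shows different gaps with matched targeting, position and contact extent.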